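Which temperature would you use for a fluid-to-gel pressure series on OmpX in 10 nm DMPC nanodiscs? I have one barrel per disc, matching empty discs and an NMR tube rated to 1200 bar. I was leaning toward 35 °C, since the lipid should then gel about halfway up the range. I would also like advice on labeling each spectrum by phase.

Use about 25 °C. Your halfway estimate suits the empty discs, but a lone barrel can raise the gelation pressure by some 600–650 bar, comparable to taking 10 °C off the melting point.

For loaded discs between 25 and 35 °C, the midpoint in bar is roughly 60 × (T − 25) + 625. Your proposed temperature puts it at or beyond the tube's limit. At 25 °C it sits near midrange, and the sample should still begin fluid.

The supporting evidence covers just one protein, lipid and disc size, so measure both your preparations. Step by 100 bar, wait 15 minutes, take a proton spectrum and plot acyl-chain intensity. You want a sigmoidal inflection. Go cooler if the signal remains strong throughout, or warmer if it is weak from the outset. Verify that warming shifts the inflection upward and that a low-melting unsaturated lipid analog abolishes it.

Label spectra using only the OmpX-containing curve. Below its transition, write "mostly fluid." Above it, write "outer lipids gelled, boundary layer probably fluid-like." That two-shell boundary layer is inferred from simulations, since NMR averages over all the lipids.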